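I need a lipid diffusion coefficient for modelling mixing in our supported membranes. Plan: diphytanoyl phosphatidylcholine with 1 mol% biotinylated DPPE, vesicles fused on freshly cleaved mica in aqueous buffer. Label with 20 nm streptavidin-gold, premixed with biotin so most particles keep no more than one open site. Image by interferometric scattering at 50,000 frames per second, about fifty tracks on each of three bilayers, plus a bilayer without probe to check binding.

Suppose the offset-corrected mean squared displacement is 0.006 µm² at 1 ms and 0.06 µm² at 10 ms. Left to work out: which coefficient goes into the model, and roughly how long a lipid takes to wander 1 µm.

Let's begin with the two points. In two dimensions, mean squared displacement equals 4Dt, so 0.006 µm² at 1 ms gives 1.5 µm²/s, and 0.06 µm² at 10 ms gives the same. A tenfold increase for a tenfold lag is what we expect from free diffusion.

Now, we measure a lipid carrying gold but want to model an unlabelled one. Does the load matter? Mass doesn't enter the diffusion coefficient, and this particle loses its momentum in about a nanosecond or less. What matters is drag. A coated 20 nm particle alone in water diffuses at roughly 15 to 20 µm²/s, so it contributes about a tenth of the friction we observe, somewhat more near a surface. To cause a twofold error it would have to match the membrane's drag, and it falls well short.

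The particle could also bind several lipids. The biotin premix makes that a minority case, which would appear as a slow tail among the tracks and is unlikely to shift the result much.

Finally, the mica affects mobility, but our model describes these same supported membranes, so that influence belongs in the number. The gold reports on the upper leaflet, and the lower one could be somewhat slower, although a water layer separates this fluid bilayer from the support. That matters mainly if we model the leaflets separately.

We should put D ≈ 1.5 µm²/s into the model. The time to reach a root mean squared displacement of 1 µm in the plane is 1 µm² divided by 4D, which is about 0.17 seconds. If we mean 1 µm along one specified axis, as in mixing across a straight boundary, we divide by 2D and get about 0.33 seconds.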